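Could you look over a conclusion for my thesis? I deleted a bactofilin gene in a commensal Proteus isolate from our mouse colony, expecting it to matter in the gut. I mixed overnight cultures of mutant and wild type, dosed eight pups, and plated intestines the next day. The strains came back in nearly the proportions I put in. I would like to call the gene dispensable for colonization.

Even recoveries arise either when a gene matters little or when a shape mutant turns normal in stationary phase and is dosed that way. Evidence for such masking is limited, so test your strain.

Image both strains while growing and after overnight culture. Repeat the competition with separate exponential and stationary mixtures at equal viable doses. Divide each pup's mutant-to-wild-type ratio by its own inoculum's plated ratio, and compare the logs between arms. Claim a minor role only if both indices sit near one. Meanwhile, state that exponential-phase inocula were not tested.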